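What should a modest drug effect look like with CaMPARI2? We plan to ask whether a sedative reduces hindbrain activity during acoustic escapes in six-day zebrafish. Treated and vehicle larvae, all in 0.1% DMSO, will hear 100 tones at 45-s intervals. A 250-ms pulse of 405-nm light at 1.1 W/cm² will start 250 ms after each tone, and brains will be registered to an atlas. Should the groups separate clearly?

**Best answer**

The solvent is the usual suspect in drug comparisons, but you have matched it between groups.

I'd look instead at how soon you take the measurement after the trigger. Indirect readouts can trail the thing they report. If you collect one before it has developed, even the normal response looks feeble, leaving little room to detect a reduction.

Your vehicle fish supply that normal response. Their escapes finish within 200 ms, but CaMPARI2 can go on becoming more convertible well afterward, probably because calcium is accumulating and the protein is slow to switch. Your two groups could therefore overlap, and you might dismiss a drug that really does suppress the circuit.

Starting the light 500-750 ms after the tone can give stronger and less variable labeling than starting at 250 ms. In the most responsive hindbrain regions, waiting until 750 ms may raise enrichment by half or even double it. Experience across labs is mixed, so confirm this in untreated fish first. Use about ten each at 250, 500, 750 and 1,000 ms, scoring preselected auditory and reticulospinal regions.

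Then run both drug groups at the onset with strong, consistent enrichment, keeping your pulse length and number. Give each group its own controls, with the same tones and light but every pulse ending as the tone starts, and compare enrichment over those controls.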